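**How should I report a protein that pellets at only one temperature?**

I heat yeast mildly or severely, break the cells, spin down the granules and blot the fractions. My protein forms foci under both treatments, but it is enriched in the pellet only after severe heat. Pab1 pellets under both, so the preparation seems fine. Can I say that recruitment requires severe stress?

**Best answer:** Most people would check Pab1 and then trust the blot. However, mild-stress associations can dissolve during lysis while Pab1 still pellets, making lower stability look like absent recruitment.

Split every culture, including unstressed cells, immediately after treatment. Process half natively. Crosslink the remainder with 1% formaldehyde for 1 hour on ice, quench with 0.1 M glycine, wash and fractionate. Compare pellet-to-supernatant ratios with identically processed unstressed controls. Enrichment only after fixation suggests a fragile association. Evidence for this rescue is limited, so check that it tracks your foci and that Pyk1 stays soluble.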